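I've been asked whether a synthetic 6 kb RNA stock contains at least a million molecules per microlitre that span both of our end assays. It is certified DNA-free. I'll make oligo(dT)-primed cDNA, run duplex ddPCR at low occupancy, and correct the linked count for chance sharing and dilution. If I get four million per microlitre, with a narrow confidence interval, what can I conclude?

Residual template could inflate the count, but this stock is DNA-free. I also notice that I'm judging whole molecules by their copies, and copies can fall short. Reverse transcription that misses one end makes intact RNA look broken. Its extent varies unaccountably between labs, so to quote an exact integrity I'd have to check either one-step or two-step against a known RNA.

My question, however, is only whether the stock clears a minimum. Unfinished cDNAs remove linked counts and cannot add them, so they could cause a false failure but not a false pass. At four million, any such loss would mean that the true margin is wider still. I'll run the assay unchanged and, given that result, report that the stock meets the requirement.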